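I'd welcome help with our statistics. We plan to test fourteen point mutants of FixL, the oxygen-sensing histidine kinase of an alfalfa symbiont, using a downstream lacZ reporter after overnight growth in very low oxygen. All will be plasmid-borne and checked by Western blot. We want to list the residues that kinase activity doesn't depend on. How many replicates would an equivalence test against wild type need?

Before choosing a number, notice that you would be proving equivalence in an accumulated response and claiming it for the activity upstream. Where a system has reserve, those two can part company, because the response is already complete at a fraction of normal activity. Yeast has so much of one peroxisomal import carrier that a real transport defect stays invisible until the carrier is depleted.

Your reserve would be any phosphorylation beyond what the promoter needs. I can't say that FixL has such a margin, but if it does, weak mutants will pass your test, and tighter intervals will make the wrong list more convincing.

No number of reporter replicates settles this, and nor does the Western, since a sensor kinase can be abundant, badly impaired and still in full control of its reporter. Spend the effort on autophosphorylation. Purify the mutants that look normal, plus wild type and a control lacking the acceptor histidine. Run at least three [γ-32P]ATP time courses at low oxygen, and analyse linear slopes per protein. Set a cutoff outside the scatter of wild-type preparations, and leave unresolved any mutant whose confidence interval crosses it.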